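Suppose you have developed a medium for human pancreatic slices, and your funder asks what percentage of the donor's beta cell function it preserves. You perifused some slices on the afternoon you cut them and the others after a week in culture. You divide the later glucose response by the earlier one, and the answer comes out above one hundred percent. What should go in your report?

Numbers like this can arise because slicing briefly suppresses the glucose response, even after hours of rinsing. Your denominator is probably too small, which flatters your medium. No correction factor can rescue it. With the next pancreas, let the slices recover for about 24 hours on a gas-permeable surface that keeps them oxygenated, and measure your reference then. Report one hundred times the one-week response divided by that same donor's rested response. Support for this timing is still slim, so test adjacent slices on cutting day to see the difference yourself.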